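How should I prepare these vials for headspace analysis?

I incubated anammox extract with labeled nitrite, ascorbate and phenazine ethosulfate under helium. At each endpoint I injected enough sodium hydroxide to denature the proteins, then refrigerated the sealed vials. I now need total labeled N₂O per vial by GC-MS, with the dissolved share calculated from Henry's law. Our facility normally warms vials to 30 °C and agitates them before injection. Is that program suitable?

Yes, use the normal program. Henry's law describes equilibrium, and agitation helps your cold samples reach it at the measurement temperature.

Shaking is a concern while an anammox extract is still reducing nitrite. Limited evidence suggests that it lowers activity, for unknown reasons, so those incubations are best left standing under a large headspace. Your sodium hydroxide has already ended the enzyme reaction. There is no activity left to lower, and mixing now just redistributes the N₂O that was made earlier.

Bring samples and standards to 30 °C and agitate them identically. Confirm that the equilibration time is sufficient by checking that a longer period gives the same signal in a matched standard. Calculate the gaseous amount from the calibrated headspace concentration and headspace volume. Then add the dissolved amount, which is the N₂O partial pressure multiplied by its Henry solubility and the liquid volume. Include the added base in that volume, and use a solubility appropriate to the temperature and salt content. Finally, subtract enzyme-free blanks that received the same treatment.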